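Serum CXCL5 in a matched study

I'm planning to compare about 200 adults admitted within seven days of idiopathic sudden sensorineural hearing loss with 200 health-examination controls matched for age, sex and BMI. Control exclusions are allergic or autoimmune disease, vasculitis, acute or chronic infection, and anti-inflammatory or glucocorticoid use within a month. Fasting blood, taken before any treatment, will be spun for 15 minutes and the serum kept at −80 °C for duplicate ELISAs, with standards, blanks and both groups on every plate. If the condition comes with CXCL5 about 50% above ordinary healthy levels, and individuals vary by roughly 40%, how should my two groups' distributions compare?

My ELISA will respond to all the CXCL5 in the serum, which includes what was circulating and a large contribution released by platelets during clotting. So if the condition did nothing, could the groups still differ? They could if ward samples and health-examination samples clotted very differently, or if platelet counts differed. But creating or erasing a 50% rise would take a platelet difference of roughly that size, or a consistent handling gap, such as spinning one group before clotting finished. Much of the release accompanies clot formation, and nothing here suggests either disparity. I would use one clotting interval and record platelet counts, remembering that the result describes serum rather than freely circulating CXCL5.

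I also wonder about exclusions being listed only for controls. Removing inflammatory illness gives me the healthy reference I want, but some patients may retain such conditions. If, roughly, 15% of them had an unrelated 30% elevation, their mean would rise by only about 5%. That could slightly enlarge the gap without explaining it, and I can check by applying the same exclusions to patients in the analysis. With blood drawn before steroids and both groups on every plate, I would expect nearly coincident distributions if there were no real association.

Now I can work through the supposed effect. Treating the 40% variation as a coefficient of variation in roughly log-normal data gives a log standard deviation of about 0.39. A 1.5-fold rise is a log shift of about 0.41, so the groups sit about one standard deviation apart. With 200 in each, that is around ten standard errors.

I expect two right-skewed distributions, with the patients clearly shifted upward but overlapping the controls by roughly 60%. The ratio should be near 1.5, with a 95% confidence interval of about 1.4 to 1.6, and around 85% of patients should exceed the control median. The group difference should be unmistakable, while discrimination between individuals will be moderate, with an ROC area of roughly 0.77.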